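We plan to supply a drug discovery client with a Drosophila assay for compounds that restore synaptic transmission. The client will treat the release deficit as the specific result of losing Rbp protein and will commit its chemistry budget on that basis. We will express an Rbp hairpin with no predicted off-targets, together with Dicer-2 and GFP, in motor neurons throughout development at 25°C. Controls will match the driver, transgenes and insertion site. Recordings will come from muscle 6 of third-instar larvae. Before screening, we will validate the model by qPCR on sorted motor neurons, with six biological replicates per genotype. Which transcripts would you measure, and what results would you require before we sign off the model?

The obvious move is to measure Rbp alone and sign off if it falls, but we need to ask whether that supports what the client is buying. Our matched controls cover the driver, Dicer-2, GFP and insertion site. Sorting limits dilution by other cells, and the hairpin design makes direct off-target cleavage less likely, without excluding it.

None of that tells us what happens after Rbp falls. These neurons spend days developing with a defective release site and could adjust the expression of other synaptic genes. If calcium channel or priming transcripts also drop, we could be recording a broader presynaptic deficit. That is only a risk, but even a second hairpin or a rescue throughout development could miss it, because such changes would follow from Rbp loss itself.

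We also record from one muscle's terminals, whereas qPCR averages RNA across many neurons, so a lower transcript level does not guarantee protein loss where it matters.

So we would measure Rbp, using an amplicon shared by its isoforms and outside the hairpin, alongside brp, cac, unc-13, Rim, Liprin-alpha and Syd-1, with Syt1 and nSyb representing vesicle machinery. We would normalize to two references verified as stable, such as RpL32 and eIF1A.

We would require at least 70% Rbp knockdown, with each other transcript's confidence interval inside a pre-agreed band, say 0.75 to 1.33 of control. Those limits are judgment calls, and a nonsignificant difference across six replicates would not count as a pass. If partners shift, we would withhold the Rbp-specific claim and tell the client why.

We can be fairly confident Rbp will fall, but much less sure its partners will hold steady. With a chemistry budget at stake, we would sign only after the panel passes and two further checks agree: staining shows Rbp loss at muscle 6 terminals, and hairpin-resistant Rbp restores release.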